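How much of an effect belongs to the property being tested? A compound may slightly raise a protein's melting temperature only when one domain is present, suggesting a specific binding site. Yet a detergent can do likewise, probably because exposed greasy surfaces bind many molecules weakly.

Similarly, lipid-protein disks carrying a signalling protein can expand cultured mouse blood progenitors. Empty disks also increase cell numbers, for unknown reasons, so comparison with buffer flatters the cargo. Both cases call for a similar material lacking the special property.

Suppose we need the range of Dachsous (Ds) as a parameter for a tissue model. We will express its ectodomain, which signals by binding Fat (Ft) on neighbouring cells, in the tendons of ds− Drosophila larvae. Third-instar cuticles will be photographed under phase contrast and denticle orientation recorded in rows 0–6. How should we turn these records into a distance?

We too are adding a whole agent to study one activity. Its production and presence can have consequences that comparison with its absence assigns to that activity. The overexpressed protein corresponds to the loaded disk, and Ft binding to the cargo's signal. Using plain mutants as our buffer could give the model a two-cell range where only one is justified.

Rows two cells from the tendons can indeed shift when Ds–Ft signalling is impossible, although nobody knows why. Having no empty disk, we remove the binding partner instead. Raise ds− and ft− larvae, each with driver alone and with driver plus the same transgene. The mutants differ, so each needs its own baseline. Score at least five larvae per genotype blind, and subtract the transgene's effect in ft− from its effect in ds−. Give the model the farthest distance with a remaining shift toward the source, provided intervening cells also respond.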